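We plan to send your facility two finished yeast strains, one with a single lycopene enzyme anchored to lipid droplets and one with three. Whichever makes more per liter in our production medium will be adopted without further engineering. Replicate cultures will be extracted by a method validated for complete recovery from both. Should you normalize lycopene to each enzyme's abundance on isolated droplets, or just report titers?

Unequal extraction would be most people's concern, but your validated method covers that. We also notice that three proteins will share one surface, and extra demand on a fixed supply can lower output. Surplus oxygenase can slow a lysate reaction in this way, probably by sequestering scarce helper proteins.

Co-anchored enzymes appear to compete for droplet space and can produce far less than the best single fusion. Reports are mixed, which is why designers should screen single anchors and orientations, then check combinations directly.

Your designs are fixed, though, and any crowding loss is a real part of the output you are choosing on. Explaining it cannot change the winner. We will report plain titers, and you should adopt the higher producer.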